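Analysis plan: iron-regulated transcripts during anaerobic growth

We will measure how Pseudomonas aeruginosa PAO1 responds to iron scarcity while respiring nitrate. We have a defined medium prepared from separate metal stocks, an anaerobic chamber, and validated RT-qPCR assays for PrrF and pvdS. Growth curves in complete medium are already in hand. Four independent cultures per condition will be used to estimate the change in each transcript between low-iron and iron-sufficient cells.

The low-iron arm will receive the Fe(II)-binding protein calprotectin in iron-replete medium. Simply omitting iron nearly arrests growth on nitrate while barely inducing PrrF or pvdS, so it could falsely suggest that these genes do not respond anaerobically. Calprotectin permits growth and induction of tens of times or more. The likely, unproven reason is that it leaves enough iron obtainable to support respiration and a response.

1. Prepare both arms with 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, 0.1 µM copper, and 0.1 µM nickel. Include 1 mM calcium for tight metal binding.
2. Exchange calprotectin into 20 mM Tris, 100 mM NaCl, pH 8.0. Heterodimer molarity equals A280/18,450 for a 1 cm path.
3. Add 10 µM protein to the treated arm and an equal volume of buffer to controls.
4. Inoculate from metal-replete precultures at OD600 0.05 in stoppered, acid-washed glass vials purged of oxygen.
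5. Harvest after about 8 hours at 37°C, taking viable counts at the start and end.
6. Normalize to a stable reference transcript and report treated-to-control ratios with confidence intervals.

We will accept cultures as responding only if they keep growing and induce PrrF, feoB, and phuR. Poor growth and low cellular iron do not qualify, and pvdA, pyoverdine, and antR are unreliable indicators without oxygen. Raised nirS or hemN relative to aerobic cultures will confirm anaerobiosis. Because calprotectin also binds zinc, manganese, and nickel, we will monitor znuA and mntH2 and avoid assigning every change to iron.

Support comes mainly from one strain and medium, and results across laboratories are mixed. Before the main run, the operator should therefore pilot 0, 10, and 20 µM and adopt the lowest dose that induces PrrF while viable counts rise.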